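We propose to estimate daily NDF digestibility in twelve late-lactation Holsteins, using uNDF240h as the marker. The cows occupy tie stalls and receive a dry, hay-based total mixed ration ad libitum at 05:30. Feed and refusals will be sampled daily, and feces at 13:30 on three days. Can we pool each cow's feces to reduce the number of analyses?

Review: Sorting could make the diet eaten differ from the diet offered, but your refusal samples let you account for that.

Pooling collections made at one fixed hour gave me pause, because averaging cannot remove an error that every sample shares. That becomes a problem when the hour sits on the high or low part of a daily cycle. Under this feeding system, fecal marker and calculated fiber digestibility tend to bottom out 0–4 hours after delivery and approach their peak around 12 hours, probably through uneven digesta flow.

Your collection, however, falls eight hours after feeding, when a single sample should resemble a full-day composite. Keep the schedule and pool as proposed. Dry the three samples, combine equal dry weights within each cow, and analyze the twelve composites for NDF and uNDF240h.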